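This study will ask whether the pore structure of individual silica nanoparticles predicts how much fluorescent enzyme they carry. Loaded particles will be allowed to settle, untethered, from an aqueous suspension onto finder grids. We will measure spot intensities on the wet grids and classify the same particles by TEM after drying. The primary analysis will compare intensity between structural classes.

That analysis requires correct particle identities, so a preparation check will precede it. Position alone fails for GFP-labeled bacterial cellulose nanocrystals applied from water, which relocate and are prone to clumping during drying. Measuring them dry instead sharply lowers their fluorescence, whereas 1% gelatin allows wet and dry images to be matched. Our own view is that gelatin restrains particles that drying would otherwise displace, and we think it could do so for silica.

Two aliquots will be diluted 1:1 by mass, one with 2% gelatin and one with water. Each will spend 15 minutes at 45 °C and cool to room temperature. We will apply 5 µL to identical grids, blot after 2 minutes, and select approximately 20 spots per grid, clear of the bars, before drying.

The outcome will be the fraction of selected spots that TEM finds in place and unaggregated. Empty positions and clumps will count as failures and will receive no structural class. The main study will use gelatin if it improves this fraction while leaving enough contrast to classify the pores.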